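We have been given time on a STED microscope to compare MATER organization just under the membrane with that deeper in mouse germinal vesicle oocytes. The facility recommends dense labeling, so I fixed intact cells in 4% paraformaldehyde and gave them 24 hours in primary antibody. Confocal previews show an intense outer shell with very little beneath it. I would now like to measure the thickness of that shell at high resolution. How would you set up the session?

The shell may have formed during sample preparation. MATER is a cytoplasmic lattice protein, and after paraformaldehyde fixation a long incubation can make it appear falsely cortical. Higher resolution would only measure that artifact more precisely, and stronger permeabilization is unlikely to help.

Prepare new oocytes on the morning of your session. Allow 30 minutes in 4% paraformaldehyde, rinse, and allow 30 minutes in 0.5% Triton X-100. After three five-minute washes in PBS with 1% BSA and 0.5% normal serum, go directly into primary for one hour at room temperature. Wash, give the STED secondary an hour at room temperature, wash, and mount. For an early booking, work through the primary the previous day and refrigerate in buffer. Storing unstained cells overnight can bring the shell back.

Other groups have had varying outcomes, so include a deliberately stored, then stained, sample as your own test. On unsaturated equatorial previews, compare cortical with interior brightness outside the nucleus. They should be about equal in promptly stained cells. Measure shell thickness only if cryosections or paraffin sections also show a shell.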